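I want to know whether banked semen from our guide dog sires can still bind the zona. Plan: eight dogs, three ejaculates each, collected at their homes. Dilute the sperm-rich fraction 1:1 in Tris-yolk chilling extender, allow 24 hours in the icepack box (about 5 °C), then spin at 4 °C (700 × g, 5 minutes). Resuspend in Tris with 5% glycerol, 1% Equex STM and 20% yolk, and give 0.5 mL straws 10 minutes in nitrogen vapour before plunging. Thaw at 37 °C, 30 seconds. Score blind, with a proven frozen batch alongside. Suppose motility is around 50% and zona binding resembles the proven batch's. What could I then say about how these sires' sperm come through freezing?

Conventional semen freezing was developed largely on bull sperm processed soon after collection. It relies on cells tolerating cooling, glycerol exposure and the osmotic changes of freezing and thawing. The first question is whether dog sperm retain those properties after a day in transit. They are relatively resistant to cold shock, and routinely remain functional for a few days in chilled Tris-yolk. Using the sperm-rich fraction limits prostatic fluid exposure, while the cold spin avoids rewarming. Tris, yolk, about 5% glycerol and Equex are also well suited to canine semen. The hold could cost some quality, but damage severe enough to undermine the procedure would be hard to reconcile with 50% motility and binding like that of the proven batch.

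A second concern is that chilling and freezing cause capacitation-like membrane changes, so sperm might bind well soon after thawing yet survive only briefly. That matters in dogs, where oocytes need a few days to mature after ovulation. It limits predictions of pregnancy, but does not invalidate binding as a measured function, particularly since the reference has also been frozen. Wholesale loss of binding ability would still show up as fewer sperm retained on washed zonae at matched sperm doses.

The supposed results would therefore support the straightforward conclusion that these sires' sperm come through 24 hours of chilling followed by freezing with useful motility and zona-binding capacity comparable to semen of known fertility. This supports home collection and next-day banking, and applies to each sire whose own ejaculates show that performance. It describes the whole procedure, so measuring the loss due to freezing alone would require pre-freeze values. Whelping rates would still need insemination records.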